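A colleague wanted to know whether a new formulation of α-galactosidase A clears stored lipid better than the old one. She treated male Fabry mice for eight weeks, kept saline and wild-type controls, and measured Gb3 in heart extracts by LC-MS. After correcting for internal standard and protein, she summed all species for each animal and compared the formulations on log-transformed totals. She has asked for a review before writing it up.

Her analysis is appropriate. The thing to ask of any summed Gb3 value is whether it includes a large pool that the enzyme leaves untouched. That happens in Fabry mouse kidney, where species with one or two extra ceramide hydroxyls persist through treatment. They put a floor under the total and draw treatment ratios toward one, so kidney comparisons should rest on the non-hydroxylated class, with the other two reported alongside.

These extracts came from heart. Mouse heart has essentially none of that resistant material, and its total can fall almost to zero with enough enzyme. Dividing the species into classes would add nothing to her comparison.

She can finish as she began. She should take the difference between the groups' mean log totals and back-transform it, together with its confidence limits, to obtain a ratio of geometric means. Percent remaining for each formulation is 100 × treated/saline. If both have reached the wild-type level, ranking them will require a lower dose. Otherwise the ratio answers her question for the heart.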